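A missing peak can look like perfect packaging. When lipid nanoparticles carrying plasmid DNA are tested by an electrophoresis method designed for mRNA, no separate signal for loose DNA may appear. In fact, loose DNA and particles move together, so leftovers go unnoticed.

Elsewhere, a visible band can look like a successful reaction. The protein LC3B runs faster on a gel once joined to lipid, but so does an intermediate that has no lipid attached. Counting both overstates the yield. Each measurement records how fast things move, and different things can keep pace.

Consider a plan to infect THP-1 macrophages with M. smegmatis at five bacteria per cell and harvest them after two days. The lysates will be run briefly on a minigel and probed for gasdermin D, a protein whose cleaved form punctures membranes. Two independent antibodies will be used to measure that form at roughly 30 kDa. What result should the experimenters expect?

They may get a convincing band and excellent agreement, yet overestimate the pore-forming fragment. It corresponds to the finished LC3B product, while a slightly smaller piece of gasdermin D can hide alongside it, as loose DNA does with the particles.

Mycobacteria-infected THP-1 cells can contain both pieces, and two different antibodies detect the pair. Only the upper matches the pore-forming fragment; what the lower does is unknown. If they are equally intense, measuring them together doubles the estimate.

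The experimenters should give separate THP-1 cells a known trigger of the canonical cut: 100 ng/mL bacterial lipopolysaccharide for four hours, then 20 µM nigericin for 30 minutes. They should run that lysate beside theirs on a well-resolved 12% gel and measure only the band that lines up with it.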